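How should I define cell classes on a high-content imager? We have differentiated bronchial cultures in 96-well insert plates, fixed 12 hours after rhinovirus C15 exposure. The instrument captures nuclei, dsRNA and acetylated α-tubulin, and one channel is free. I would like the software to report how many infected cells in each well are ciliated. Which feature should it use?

Most pipelines threshold apical tubulin, which undercounts because infected ciliated cells can lose that signal by 12 hours while retaining FOXJ1. Put FOXJ1 in your free channel, set its cutoff on donor-matched mocks, and link each dsRNA signal to its nucleus in 3D. Classify FOXJ1-positive cells as ciliated, and export tuft status separately. Results vary between labs, so check your plates. Tuftless FOXJ1-positive cells should be enriched among infected cells relative to neighbors and mocks if damage is responsible, while frequent FOXJ1-negative tufted cells would cast doubt on the marker.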